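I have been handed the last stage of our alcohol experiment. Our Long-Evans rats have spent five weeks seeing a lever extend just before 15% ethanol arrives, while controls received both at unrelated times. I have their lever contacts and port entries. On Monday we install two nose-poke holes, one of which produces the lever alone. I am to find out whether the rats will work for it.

I should book Monday through Thursday, since an ethanol cue's reinforcing effect can be absent initially and surface on only some later days. I'll compare active-minus-inactive pokes between groups across days, examining the lever-engaging rats, or sign-trackers, separately because they alone may respond.

Could habituation save me those days? A brief exposure guarantees nothing for Monday, and blaming exploration of new holes remains speculation. Other laboratories commonly get single-session effects with food cues without describing habituation. The delay rests on one laboratory's ethanol work, so I'll check our own time course.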